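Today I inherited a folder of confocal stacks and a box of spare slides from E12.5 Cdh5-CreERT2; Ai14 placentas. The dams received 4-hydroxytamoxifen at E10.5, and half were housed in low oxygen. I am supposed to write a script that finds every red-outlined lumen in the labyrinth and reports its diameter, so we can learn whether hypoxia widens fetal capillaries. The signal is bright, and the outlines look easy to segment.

My script would measure maternal blood spaces too. This pulse labels sinusoidal giant cells and syncytiotrophoblast I (SynT-I) as well as fetal endothelium, leaving SynT-II dark between them. I need to stain spare slides for MCT1 and MCT4, since MCT4 alone shows only the unlabeled layer. By confocal, I expect red in MCT1-positive SynT-I, on the maternal side of the MCT4 band. I will take diameters from CD34-lined lumens on adjacent sections. The evidence is thin and the error's size unknown, so I will check the layers under both oxygen conditions.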